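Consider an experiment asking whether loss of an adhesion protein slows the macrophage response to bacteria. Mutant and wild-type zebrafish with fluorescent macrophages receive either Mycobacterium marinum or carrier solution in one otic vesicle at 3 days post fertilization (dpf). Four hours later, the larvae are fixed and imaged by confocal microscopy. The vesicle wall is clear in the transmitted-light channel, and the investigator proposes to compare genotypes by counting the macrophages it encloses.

The choice of counting boundary depends on larval age. At 4 dpf, macrophages enter the vesicle less readily and collect around it, so the adjacent tissue must be scored as well. These larvae, however, were injected at 3 dpf, when an interior count at four hours can reveal a recruitment defect. The proposed boundary is appropriate.

Code the images to conceal genotype and treatment. Work through each stack, counting every macrophage within the wall once. For each genotype, calculate:

Net recruitment = mean infected count − mean carrier-injected count.

This subtraction accounts for resident cells and those attracted by the needle wound. Compare the two net values, treating each larva as one observation when estimating uncertainty.

A lower value in the mutant supports impaired recruitment, but does not show that the impairment is specific to infection. That claim requires comparing total macrophage numbers, the response to an unrelated attractant such as leukotriene B4, and recruitment after tail fin amputation. Any conclusion about specificity extends only to the stimuli tested.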